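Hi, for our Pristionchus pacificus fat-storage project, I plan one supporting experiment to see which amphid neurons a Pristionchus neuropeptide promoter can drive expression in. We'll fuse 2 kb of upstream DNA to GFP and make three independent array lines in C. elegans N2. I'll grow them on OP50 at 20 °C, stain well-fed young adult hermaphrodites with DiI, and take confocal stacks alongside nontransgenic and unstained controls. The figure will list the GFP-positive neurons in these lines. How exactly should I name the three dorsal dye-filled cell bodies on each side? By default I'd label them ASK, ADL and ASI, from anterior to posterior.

The default labels hold if these cells have C. elegans anatomy, if DiI fills its usual set, and if I can read their order reliably. In N2, the amphid neurons that normally fill are ASK, ADL, ASI, AWB, ASH and ASJ. The dorsal three run ASK, ADL, ASI from anterior to posterior, so the proposed order is the standard one.

My first concern is the species, since dye filling in Pristionchus does not map perfectly onto the C. elegans pattern. But only the promoter comes from Pristionchus, and the animals being imaged are N2. Foreign regulatory DNA can change where GFP appears without changing what the host cells are called. The stated aim is to see where the promoter can drive expression, and the figure lists neurons in these lines, so it makes no claim that depends on native Pristionchus expression.

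The best way I can see for the labels to go wrong is for an array to disturb a neuron so that it fails to fill or sits out of place. If ASK dropped out, I might mistake ADL for the first cell of the row. That would leave a visibly incomplete trio, however, and three independent lines alongside nontransgenic animals would expose an array-specific abnormality. Mosaic loss of the array affects GFP but leaves the DiI landmarks intact. A rolled head could confuse a single image, but confocal stacks preserve the geometry, and the controls cover autofluorescence and bleed-through. Well-fed young adults also avoid the complications of dauer remodeling.

I see little risk of misnaming these cells, so I would go ahead with ASK, ADL and ASI from anterior to posterior. Where the side is specified, they are ASKL, ADLL and ASIL on the left, and ASKR, ADLR and ASIR on the right.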